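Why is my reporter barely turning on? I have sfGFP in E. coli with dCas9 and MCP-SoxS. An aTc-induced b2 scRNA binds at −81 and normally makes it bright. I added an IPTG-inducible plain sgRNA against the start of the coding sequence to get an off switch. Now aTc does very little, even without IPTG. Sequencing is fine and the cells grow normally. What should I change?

The usual first move is to add dCas9 or trim four bases from the sgRNA spacer. Expect only partial help when both guides control one gene, and high dCas9 is toxic.

Your sgRNA is probably leaking. Besides blocking sfGFP directly, a plain guide seems to grab dCas9 much more effectively than an scRNA, so it can undermine activation even with nowhere to bind.

Reclone that spacer into the same b2 scaffold as your activator, including its single 3′ MS2 hairpin. It will recruit SoxS, but in the coding sequence it should still switch the gene off. Also tighten its promoter, induce moderately and make sure there is enough MCP-SoxS for two guides.

Some people run mixed scaffolds successfully, and the affinity difference has not been measured, so verify this yourself. Compare no inducer, aTc, IPTG and both, confirming that IPTG still represses. Repeat with the repression site removed. If IPTG now reduces activation, competition is likely, so express less guide. If activation is poor only with the site present, even without IPTG, suspect remaining leak.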